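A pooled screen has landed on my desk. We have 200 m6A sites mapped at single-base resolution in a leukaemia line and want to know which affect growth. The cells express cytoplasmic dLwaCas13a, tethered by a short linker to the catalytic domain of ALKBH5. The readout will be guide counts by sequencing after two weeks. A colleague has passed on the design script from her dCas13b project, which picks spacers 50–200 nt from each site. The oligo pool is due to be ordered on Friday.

That script has to change before I order anything. Its offsets leave the adenosine unpaired, which sounds right for an enzyme that favours single strands. Our fusion, however, appears to need the guide on top of the site, and missing by 3 nt can be enough to lose activity. I could end up with a flat screen and wrongly conclude that none of these marks matters.

With each adenosine at 0, I'll generate three 28-nt windows: −14 to +13, −18 to +9 and −10 to +17. I'll discard any that aren't unique and reverse-complement the rest. Using several hedges against not knowing the best position. Sites without a unique overlapping window get listed as untestable.

Support for so tight a cutoff is slim, so I'll pilot overlapping and flanking guides at a few sites by SELECT qPCR, looking for more normalised ligation product. The library will include non-targeting guides. I'll also screen it with the inactive H204A fusion, because covering a site could affect growth just by keeping readers off.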